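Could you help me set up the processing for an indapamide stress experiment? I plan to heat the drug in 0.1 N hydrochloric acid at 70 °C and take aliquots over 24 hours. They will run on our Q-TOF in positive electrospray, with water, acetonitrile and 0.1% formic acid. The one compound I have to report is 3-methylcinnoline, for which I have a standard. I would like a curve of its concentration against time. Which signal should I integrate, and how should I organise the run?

Integrate the ordinary [M+H]⁺ at m/z 145.0760. There is an indapamide product for which the calculated mass can let you down under these conditions: impurity C, 2-methylindolin-1-amine, may appear mainly at 147.0917, with little at its expected 149.1073. Your analyte is 3-methylcinnoline, however, and its protonated molecule is the right ion to measure.

1. Dissolve your standard and inject it in full scan at low collision energy. Extract 145.0760, starting with a window of ±0.003 Da, and record the retention time.

2. Prepare calibration solutions that span the concentrations you expect. Match their solvent and salt content to the prepared aliquots, since both can affect the electrospray response.

3. Take an aliquot at time zero, and heat a portion of acid without drug alongside the reaction. These will show what was present at the start and what comes from the reagents.

4. Cool, neutralise and dilute every aliquot in the same way, recording the dilution factor. Keep the wait before injection short and consistent.

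5. Run the blanks, calibrants and samples, repeating a mid-range standard at intervals to follow drift. Include a spiked aliquot to measure recovery, and divert the early salt front to waste.

6. In each sample, integrate the 145.0760 peak whose retention time matches the standard. Dilute and reinject anything above the calibration range, and report anything below your quantification limit as such.

7. Convert the areas to concentrations with the calibration curve and correct for dilution. Plot those values against heating time, using 145.0760 as the quantifying ion throughout.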